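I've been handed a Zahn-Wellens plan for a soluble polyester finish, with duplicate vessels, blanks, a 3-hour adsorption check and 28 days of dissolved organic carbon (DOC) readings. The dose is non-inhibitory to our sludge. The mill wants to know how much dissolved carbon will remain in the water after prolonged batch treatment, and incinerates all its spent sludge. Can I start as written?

Toxicity is the obvious worry, but the dose is non-inhibitory.

I do notice that DOC loss lumps processes together, which misleads if the whole is credited to one. Whole-transcript RNA counts similarly overrate a peptide when most reads lie outside its coding region. With polyesters, fragments probably sorb after a clean 3-hour check, so removal can greatly overstate biodegradation.

But that error requires a biodegradation claim, and I'm making none. The mill asks what stays dissolved, which DOC measures directly, and sorbed carbon counts legitimately as removed.

I'll start as written, subtract the blanks, and report residual DOC and percentage removal at 28 days.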